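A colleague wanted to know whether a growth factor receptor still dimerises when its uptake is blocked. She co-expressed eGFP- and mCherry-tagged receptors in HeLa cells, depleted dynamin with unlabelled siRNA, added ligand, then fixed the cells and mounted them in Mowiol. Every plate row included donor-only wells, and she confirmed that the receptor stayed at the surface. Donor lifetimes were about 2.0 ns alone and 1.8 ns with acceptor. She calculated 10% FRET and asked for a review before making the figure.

Keep the calculation and make the figure. Use E = 1 − τDA/τD, where τDA and τD are the lifetimes with and without acceptor in the same row. Her values give 1 − 1.8/2.0, or 10%.

A short lifetime under dynamin blockade deserves suspicion when the block comes from a fluorescent compound. Dynasore emits in green and red, can remain through fixation and washing, and can spread into the mountant, dragging apparent eGFP lifetime from about 2 ns towards 0.7 ns. A treated donor reference cannot reliably cancel that light, because its share of the photons differs between cells. Such an experiment needs drug blanks beforehand and, ideally, a cross-check by acceptor anisotropy.

She blocked uptake with unlabelled siRNA, so her treatment put no fluorescent compound into the sample. There is no drug background to measure or correct. Her donor-only wells already account for baseline differences between rows, and she has shown that the block worked. She can report the efficiency with its variation across replicates, as evidence that the receptors associate when uptake is inhibited.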